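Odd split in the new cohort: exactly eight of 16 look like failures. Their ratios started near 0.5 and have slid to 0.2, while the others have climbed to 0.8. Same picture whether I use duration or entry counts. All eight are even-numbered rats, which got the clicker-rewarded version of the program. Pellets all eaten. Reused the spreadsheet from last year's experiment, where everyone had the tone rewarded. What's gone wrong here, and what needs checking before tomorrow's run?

The spreadsheet is almost certainly still treating the tone as the rewarded cue for everyone. For the clicker rats, tone divided by tone plus clicker measures responding to the unrewarded cue, so their 0.2 is really 0.8, and they've learned just as well as the others.

Before tomorrow, I'd do three things:

• Work out one even-numbered rat's ratio by hand from its latest raw file. Check whether the event codes mean tone and clicker or rewarded and unrewarded, since the two program versions may store them differently.

• Confirm in that file that pellets follow the clicker, then run the clicker program in an empty box and listen. This catches the less likely possibility that the program or output assignments are swapped, so those rats have actually been getting pellets after the tone.

• Add a rewarded cue column for each rat and have the formula use it to calculate CS+ divided by the sum of CS+ and CS-. Recalculate all sessions for both duration and entries, along with any difference scores or graphs that inherited the old assumption.

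If pellets follow the clicker, run as usual, with no retraining or exclusions. If they actually follow the tone, keep those rats on the contingency they've learned, because switching now would be reversal training. Relabel them, record the lost counterbalancing and restore it in the next cohort.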